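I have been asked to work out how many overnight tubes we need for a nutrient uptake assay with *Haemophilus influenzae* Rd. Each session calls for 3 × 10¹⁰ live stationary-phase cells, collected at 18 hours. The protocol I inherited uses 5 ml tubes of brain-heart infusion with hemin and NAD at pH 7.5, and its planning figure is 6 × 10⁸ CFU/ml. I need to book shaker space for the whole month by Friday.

The obvious move is to divide the cells needed by the yield per tube and book ten places. But that treats the yield as fixed. These cells sour their broth overnight, and they grow well from as high as pH 9.0. Starting there could give me about four times as many survivors, probably by neutralizing acidic waste. I might need only three tubes.

That gain isn't assured in our hands, so I'll check before booking. I'll bring cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with NaOH, filter it, and add the supplements last, since alkali degrades NAD. On three days I'll inoculate equally, then read the pH and plate at 18 hours. Absorbance would count dead cells too.

For each broth, CFU/ml is colonies × dilution factor ÷ ml plated. Using the best yield, my booking is 3 × 10¹⁰ ÷ (5 × CFU/ml), rounded up, plus a spare.

I also need to confirm that the new broth leaves uptake per live cell unchanged before I commit the month to it.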